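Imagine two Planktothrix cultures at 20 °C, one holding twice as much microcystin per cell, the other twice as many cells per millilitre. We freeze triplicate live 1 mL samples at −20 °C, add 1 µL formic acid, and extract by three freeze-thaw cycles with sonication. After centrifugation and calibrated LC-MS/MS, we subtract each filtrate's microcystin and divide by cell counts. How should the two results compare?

I'll start with the bookkeeping. If the first culture has N cells per millilitre with 2q microcystin each, and the second has 2N cells with q each, both contain 2Nq of cellular toxin per millilitre. Freezing releases toxin, but it stays in the tube, so subtracting the dissolved fraction still gives the cellular amount, provided the filtrate came from gently filtered, unfrozen culture.

I do wonder about recovery. The extractant is essentially water with 0.1% formic acid, and some microcystin could remain on the pelleted debris or the tube wall. A loss of the same proportion from both samples would lower the absolute values but preserve their ratio. To erase the difference, recovery would have to be twice as good in the denser culture, which is implausible. Extra debris would, if anything, slightly reduce its recovery, and three freeze-thaw cycles with sonication should break both samples similarly at ordinary culture densities.

Could the subtraction distort things? It would become noisy if dissolved toxin made up most of the total, but healthy Planktothrix keeps most of its microcystin inside the cells, and nothing here suggests lysis. Each culture is also corrected with its own filtrate.

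I therefore expect about the same filtrate-corrected concentration per millilitre in both cultures. After division by the cell counts, the first should show about twice as much extractable microcystin per cell as the second.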